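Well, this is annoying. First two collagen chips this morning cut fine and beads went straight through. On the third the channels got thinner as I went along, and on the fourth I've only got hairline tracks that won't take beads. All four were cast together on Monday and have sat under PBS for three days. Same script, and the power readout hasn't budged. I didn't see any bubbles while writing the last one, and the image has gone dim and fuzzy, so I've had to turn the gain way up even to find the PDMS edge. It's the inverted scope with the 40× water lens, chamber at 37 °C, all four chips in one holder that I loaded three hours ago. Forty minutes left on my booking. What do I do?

Your immersion water has almost certainly evaporated after three hours at 37 °C. That spoils both imaging and cutting without changing the power readout.

Shutter the laser, save your position, lower the objective, blot it with lens tissue and add fresh distilled water, ideally warm. Turn the gain back down and refocus on the PDMS edge. If it's crisp, cut one test line at the original power. If it's still fuzzy, clean the lens and coverslip underside, checking for leaked PBS, and rewet without trapping a bubble.

Rewrite chip four in fresh gel beside the hairlines, then redo chip three's thin channels if time allows. Bead-test after your booking, and keep anything unfinished under PBS. Next time, top up between chips or use an immersion fluid matched to water, such as Immersol W.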